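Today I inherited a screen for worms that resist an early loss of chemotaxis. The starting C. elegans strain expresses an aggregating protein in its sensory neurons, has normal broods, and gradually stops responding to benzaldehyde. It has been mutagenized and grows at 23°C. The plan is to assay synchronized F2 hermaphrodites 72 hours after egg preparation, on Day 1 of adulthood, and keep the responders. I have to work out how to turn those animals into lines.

The first thing to settle is whether the responders can still reproduce unaided. Recovery becomes difficult when selection falls around Day 4, because self-sperm are largely exhausted. That is when young males are needed, and when an earlier one-day FUdR pulse can increase the yield from mating.

These animals are picked on Day 1, and the strain has normal broods, so most of their self-progeny are still to come. Ordinary selfing will do, with no pulse and no males. It also keeps a homozygous recessive suppressor homozygous, so I can retest the very next generation.

I will grow the F2 on seeded, drug-free NGM and run the assay without sodium azide. Each responder goes onto its own plate to lay. I will then test its synchronized offspring on Day 1 beside the unmutagenized starting strain, since some worms will have reached the odor by chance. Lines that respond reproducibly and still express the transgene will be frozen and backcrossed.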